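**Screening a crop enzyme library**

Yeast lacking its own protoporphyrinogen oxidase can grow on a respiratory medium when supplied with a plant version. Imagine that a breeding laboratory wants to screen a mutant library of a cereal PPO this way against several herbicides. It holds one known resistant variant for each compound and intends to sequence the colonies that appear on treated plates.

Colonies indicate resistance only where wild type cannot grow, and one pH may not achieve that for every herbicide. Yeast carrying Bassia scoparia PPO1 responds more to saflufenacil at pH 3, but to carfentrazone at pH 6. Before screening, test wild-type, resistant and empty-vector strains at both values, mixing in 0, 5, 20, 100 and 500 µM herbicide with equal DMSO. Verify that untreated growth requires the cereal gene. If a condition blocks wild type and spares the resistant control, screen at that pH and the lowest such dose. If none does, switch that compound to enzyme or plant tests.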